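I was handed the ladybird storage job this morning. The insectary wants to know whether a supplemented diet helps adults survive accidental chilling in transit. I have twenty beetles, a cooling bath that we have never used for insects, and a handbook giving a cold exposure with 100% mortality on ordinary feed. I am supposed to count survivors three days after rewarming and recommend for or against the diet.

The obvious move is to supplement nineteen beetles and keep one to confirm the kill. But the handbook gives no sample size, so its "100%" could mean one insect. If half of ours can survive anyway, I could easily get a dead control and nine or ten apparent rescues from a worthless diet. Setting the bath slightly colder wouldn't settle that. I'll assume that some ordinary-fed beetles will live, randomize ten to each diet, and chill them together. Only a clear difference on Fisher's exact test will earn a recommendation. Anything less I'll call inconclusive.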